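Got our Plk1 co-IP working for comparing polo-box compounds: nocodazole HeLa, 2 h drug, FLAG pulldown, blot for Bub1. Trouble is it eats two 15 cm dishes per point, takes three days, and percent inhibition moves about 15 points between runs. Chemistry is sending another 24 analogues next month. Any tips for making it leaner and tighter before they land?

I'd take the ranking out of the co-IP. Run all 24 through fluorescence polarization with purified polo-box domain and a labelled phosphopeptide, then co-IP only the best four to six. Start with about 10 nM probe, protein near its Kd and 0.01% Tween-20, and include compound-only wells to catch fluorescence.

For the co-IP itself, I'd change these things:

- Use one batch of cells. A stable, ideally inducible FLAG-Plk1 line removes transfection variation. Arrest with 100 ng/mL nocodazole for 16 hours, shake off, pool and split equal numbers into drug at matched DMSO, keeping nocodazole present.
- Blot for phosphorylated, slow-migrating PBIP1/CENP-U, which Plk1 primes itself. Bub1 can overstate direct inhibition even in nocodazole, probably because inhibiting Plk1 lowers the CDK1 activity that primes it. This may not hold in every setup, so first compare both partners on a compound-resistant bait, if available, where any loss is indirect. If either partner's shifted form fades in the input, shorten treatment or lower the dose.
- Scale down. Try a half, quarter and eighth of your current input, and take the smallest that leaves the DMSO partner signal about tenfold above background. Around 0.5 to 1 mg of lysate with 10 to 20 µL of magnetic FLAG slurry is a reasonable target.
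- Shorten and fix the timing. Bind for one hour at 4 °C with phosphatase inhibitors, then do three quick washes. Complexes can re-form once drug is diluted, so keep lysis volumes identical too.
- Quantify on one membrane. Use fluorescent detection in the linear range, divide the partner signal by FLAG, and normalize to duplicate DMSO samples on that gel.
- Anchor every run. Include a reference compound near its IC50, plus untagged cells or the H538A/K540M mutant for background.

Before the analogues arrive, split one lysate into three IPs. If those disagree, work on bead handling and blotting. If they agree, look to the cells and dosing. A 15 point swing is fairly ordinary for co-IP, so use three independent runs for finalists and treat close results as ties. Snap-freezing treated pellets lets you batch the IPs.

If you need cellular data on all 24, NanoBRET is worth setting up, though it may take the whole month. Imaging Plk1 loss from kinetochores in 96-well plates is quicker to establish if you have an automated microscope.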